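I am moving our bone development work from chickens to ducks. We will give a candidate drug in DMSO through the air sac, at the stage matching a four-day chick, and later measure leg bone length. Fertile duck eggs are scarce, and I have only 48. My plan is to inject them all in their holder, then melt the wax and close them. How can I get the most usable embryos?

Melt the wax first, and finish each egg individually: inject, close and turn it horizontal within seconds, before starting its neighbour. Keep it horizontal in the incubator too.

Your plan leaves dosed eggs upright, which in early chicks is said to increase deaths even when it lasts only minutes. The probable cause is the embryo floating up beside concentrated DMSO. That evidence is informal, and applying it to ducks is an extrapolation, so compare survival in a few solvent-injected and uninjected eggs before committing the rest.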